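Killer yeast assays are meant to show whether one yeast responds to another's toxin. Workers score cleared zones, dye uptake by dead cells and colony counts. All can be negative while the cells respond by elongating, because all depend on growth inhibition or death. Only a different kind of observation, such as late microscopy, reveals the response.

Several tests resting on one principle offer little more protection against its failure than a single test does.

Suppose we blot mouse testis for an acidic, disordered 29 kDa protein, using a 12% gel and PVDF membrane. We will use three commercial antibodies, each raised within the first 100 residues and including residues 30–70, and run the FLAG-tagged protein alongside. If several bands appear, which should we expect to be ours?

The three antibodies correspond to the three yeast scores, with recognition of one region as their common principle. Here, though, the weakness can create a convincing signal as well as hide a real one. All three may bind an abundant off-target, which we would then report as our protein.

The tag adds a separate bias by potentially slowing the standard more than its mass predicts. Expect, therefore, that the strong shared band beside it could be wrong, and that ours could be a fainter one below. The evidence is too thin to predict the gap, so identify the band as follows.

1. Record every plausible band, including weak ones.
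2. Add an antibody against the C terminus.
3. Run tagged, untagged and empty-vector transfections together, and take the untagged product as the position reference.
4. Probe equal loads of wild-type and knockout testis with each antibody, confirming loss of the transcript yourself.
5. Accept a candidate only if it follows depletion, appears with antibodies against both ends and matches the untagged product.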